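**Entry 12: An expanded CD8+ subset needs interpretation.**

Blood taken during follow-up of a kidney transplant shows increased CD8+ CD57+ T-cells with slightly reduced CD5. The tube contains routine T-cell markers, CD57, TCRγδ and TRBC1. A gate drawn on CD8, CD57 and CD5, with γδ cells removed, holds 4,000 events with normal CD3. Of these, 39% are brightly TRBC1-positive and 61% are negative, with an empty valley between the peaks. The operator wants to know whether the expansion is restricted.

Inspect the space between the two peaks before trusting the percentages. Trouble arises when a dim subset occupies that space. With TRBC1 as the only isoform stain, such a subset is often an artefact and must be left indeterminate pending dual TRBC1/TRBC2 staining or another clonality assay. Here the valley is empty, so every event can be assigned and routine scoring is appropriate.

1. Confirm that the background T-cells have positive and negative peaks in the same positions.
2. Keep the existing gate, since it was drawn without reference to TRBC1.
3. Compare the positive fraction with your locally verified limits. Values above 85% or below 15% conventionally suggest restriction, and 39% lies well inside that interval.
4. Report: "The expanded CD8+ CD57+ subset shows a polytypic TRBC1 pattern, with no evidence of restriction."

This pattern gives no reason to restain the specimen. The conclusion covers the gated αβ cells only, and any further investigation should follow from the blood count, film and clinical picture.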